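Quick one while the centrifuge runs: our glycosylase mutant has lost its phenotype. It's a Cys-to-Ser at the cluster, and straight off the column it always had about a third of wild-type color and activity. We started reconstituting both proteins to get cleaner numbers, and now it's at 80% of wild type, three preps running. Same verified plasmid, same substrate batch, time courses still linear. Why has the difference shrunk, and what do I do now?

Reconstitution has probably repaired the defect you were measuring. A third of the color with a third of the activity suggests that the mutant was underloaded, but that the molecules with a cluster worked about normally. Excess iron and sulfide can fill the empty sites, with serine or a buffer thiol as the fourth ligand. Your phenotype is therefore likely to be cluster assembly or retention.

Keep both datasets, and save some of today's prep before reconstituting. For both proteins, before and after, measure iron per protein, A410/A280 and activity. If activity per cluster is about constant, occupancy explains the difference. If your enzyme gives a burst, an active-site titration makes the case stronger, because the mutant's active fraction should rise while its single-turnover rate stays similar. A rate that remains low would indicate an additional catalytic defect.

Then test stability by desalting both reconstituted proteins into thiol-free buffer and following color and activity for a few hours at assay temperature, with and without air. Faster decay in the mutant points to poor retention. If they decay alike, poor loading in cells becomes more likely, and an anaerobic purification without reconstitution will help confirm it.

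Report the as-purified numbers as the phenotype and the reconstituted ones as the rescue experiment.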